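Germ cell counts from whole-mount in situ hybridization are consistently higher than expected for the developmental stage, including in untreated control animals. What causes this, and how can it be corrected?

The likeliest cause is that you are counting some cells that aren't germ cells. High counts in untreated controls point to the marker, scoring or baseline. I'd consider these causes in order:

1. The marker also labels somatic cells. Genes such as nanos, vasa and piwi are expressed in stem cells or neurons in some animals, and a clean sense control won't reveal this. Co-stain with an independent germline marker and count double positives. If the extra cells carry only one marker, test markers for the surrounding tissue, since they could also be germ cells at another stage.

2. Background or cross-hybridization is being scored. Run sense and no-probe controls, plus a nonoverlapping antisense probe. If the extra signal is nonspecific, reduce the probe two- to fivefold, shorten development, or raise the hybridization and wash temperatures by 2 to 3 °C.

3. Cells are being counted twice. Granular RNA can make one cell look like several, and each cell spans multiple optical sections. Count DAPI-stained nuclei surrounded by signal in stacks taken at 1 to 2 µm steps, marking each once.

4. The animals are more advanced than their age suggests. Temperature, feeding and density alter development, so stage by morphology or size.

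5. The expected number doesn't apply to your stock or method. Strains and clutches differ, and sensitive staining finds more cells. Match the reference's marker and counting rules, or establish your own baseline.

The quickest way to separate these is a two-marker fluorescent stain with DAPI on about ten carefully staged controls, counted blind. Excess cells with only one marker point to the first two causes, especially if they lie outside the gonad or migration route. An excess that disappears on counting nuclei or restaging points to the third or fourth.

If correctly placed double-positive cells remain high across three independent batches, accept the count and compare treatments with sibling controls.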